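When does leaving something out fail to remove it? Consider bacteria intended to convert acetate into butanediol and a related chemical. If yeast extract is included to support growth, omitting acetate hardly lowers production, because the cells build the same products from the extract. A meaningful test requires a leaner, defined medium.

More generally, a choice made to keep a system healthy can also furnish the input under study.

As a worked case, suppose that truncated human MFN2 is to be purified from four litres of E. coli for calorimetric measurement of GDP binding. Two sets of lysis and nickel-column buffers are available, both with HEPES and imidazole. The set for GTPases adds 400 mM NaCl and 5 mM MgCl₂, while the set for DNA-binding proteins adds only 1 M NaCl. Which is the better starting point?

The substance to be added is already abundant in the starting material, and whatever survives preparation leaves less for the addition to do. Host nucleotide corresponds to the yeast extract, and injected GDP to the acetate. Sites filled in advance lower the apparent stoichiometry, making sound protein look partly inactive. Subtracting a blank cannot reopen them. Nor will a leaner medium help in this case, because bacteria make nucleotide on any diet.

The second set is better. In ordinary GTPase buffers, MFN2 keeps host nucleotide and emerges mostly as dimers. Magnesium generally stabilizes nucleotide binding, and high salt plausibly loosens the dimer, but their separate contributions are unknown, so change both. Use 1 M NaCl without magnesium through lysis and Ni-NTA, followed by overnight dialysis in magnesium-free 800 mM NaCl. Introduce 150 mM KCl and 5 mM MgCl₂ at gel filtration. Verify monomer by light scattering, and empty sites by HPLC of denatured protein.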